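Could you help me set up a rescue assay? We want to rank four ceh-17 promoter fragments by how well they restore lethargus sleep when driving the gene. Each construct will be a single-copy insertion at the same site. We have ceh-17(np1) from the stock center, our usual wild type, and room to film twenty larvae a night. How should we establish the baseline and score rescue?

The usual concern would be unequal transgene dosage, which your single-copy insertions take care of.

I'd look harder at the bottom of your scale, which depends on a strain you've inherited and haven't characterized. Anything else in its genome becomes part of your baseline, and can close the gap you hope to measure. Fly workers see this when an inbred control hatches so poorly that a harmful maternal mutation seems to do nothing.

Your gap closes from the mutant's side. Its total quiescence is already roughly normal, so a useless fragment and an excellent one could both look like full rescue. The stock carries an X-linked nonsense allele, fln-2(ot611), and either that or another background variant hides the deficit seen after outcrossing.

Before inserting anything, genotype fln-2 in every strain involved, including the males. Backcross to verified wild type, and confirm np1 present and ot611 absent. Record this line beside wild type and the original stock. It should show less quiescence, with shorter sleep bouts and longer motion bouts. Make it the host and baseline for all four constructs.

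Score recovery of quiescent fraction, and also how strongly each sleep bout lengthens with the activity before it. That relationship is impaired in both mutant backgrounds, so a fully rescuing fragment should restore it along with the totals.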